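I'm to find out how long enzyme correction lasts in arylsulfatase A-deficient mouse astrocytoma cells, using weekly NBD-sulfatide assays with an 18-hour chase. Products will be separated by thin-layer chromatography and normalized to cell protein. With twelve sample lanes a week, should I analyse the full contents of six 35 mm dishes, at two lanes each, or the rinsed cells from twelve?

Cell number will drift between weeks, but normalizing to protein covers that. What concerns me more is that the extra replicates come from throwing away part of every sample. If the target moves into the liquid being removed, all replicates read low together, and averaging won't help. Soil scientists lose carbon this way when they wash salt from a mineral fraction, and unequal losses distort comparisons between soils.

My washings would be the chase medium, which in this assay receives most of the fluorescent products. With cells alone, waning activity would drop below detection early, and I'd underestimate how long correction lasts.

I'll take six dishes, then, and read turnover from the medium, with cells in the neighbouring lane. The medium goes over conditioned C18, followed by a 4 mM HCl wash and elution in chloroform/methanol (1:1). For the faint late weeks I also want the three- to fourfold uptake gain over albumin that comes from delivering anionic sulfatide like DNA. Every dish will get 5 nmol in 1.5 µL methanol, mixed with 1.5 µL FuGENE HD, for six hours.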